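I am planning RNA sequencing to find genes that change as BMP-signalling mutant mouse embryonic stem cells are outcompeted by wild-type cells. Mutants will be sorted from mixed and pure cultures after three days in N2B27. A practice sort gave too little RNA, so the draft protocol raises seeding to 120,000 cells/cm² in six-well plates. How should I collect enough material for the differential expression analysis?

Seed near 20,000 total cells/cm², roughly 95,000 of each genotype per well, and pool more wells to obtain your RNA.

The reason follows from what sequencing averages. If a fraction f of sorted mutants is responding to competition, and a transcript changes by d in those cells, the bulk difference is roughly f × d. Crowding can shrink f. Elimination depends on external L-proline repressing the mutants' protective ATF4 programme, and dense cultures probably consume that proline. You would gain RNA while losing the signal.

Before sequencing, test that density and twofold steps above and below, matching pure cultures by total cell number. Renew a constant volume of medium with about 0.2 mM proline daily. From counts on days three and four, compute 1 − (mutant fold expansion mixed / mutant fold expansion pure). Use the density that maximises this while pure cultures thrive, and confirm that day-three mutant ATF4 is lower in mixtures.

Support for the density effect is narrow and other groups' findings are inconsistent, so let your pilot decide.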